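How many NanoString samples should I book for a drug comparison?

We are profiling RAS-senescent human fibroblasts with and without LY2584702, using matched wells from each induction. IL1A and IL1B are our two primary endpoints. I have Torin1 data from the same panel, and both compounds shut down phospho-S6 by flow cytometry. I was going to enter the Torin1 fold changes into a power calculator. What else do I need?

You need a much smaller expected effect. Matching phospho-S6 suppression does not imply matching cytokine suppression. LY2584702 only nudges IL1A and IL1B down, while knocking down either S6K lowers cytokines and scarcely moves that marker.

Try 20%, or 0.32 log2 units, as a placeholder. Evidence comes from a single fibroblast model, so check with a drug pilot, which also gives you s, the standard deviation of paired log2 count differences. Book about 9.5(s/0.32)² + 3 pairs for 80% power at two-sided α = 0.025. You may still see no change.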